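Does a product of the predicted length prove the predicted reaction? When reverse transcriptase switches from one template to an intended acceptor, it makes a longer DNA. Switching to another copy of the original template can give a similar length, so gels overstate acceptor use. Wherever related products share a size, the intended one is overcounted.

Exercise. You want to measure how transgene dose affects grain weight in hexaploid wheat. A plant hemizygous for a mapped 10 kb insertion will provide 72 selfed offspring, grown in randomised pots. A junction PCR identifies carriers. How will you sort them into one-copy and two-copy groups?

Solution. Amplifying across the site detects intact alleles, but relies on length too. The intact allele corresponds to the acceptor, and its homeologs in other subgenomes to the unwanted templates. Two-copy plants could enter the one-copy group and distort the dose response.

Testing wild type won't expose this, because a homeolog may amplify only when both true targets are interrupted. Design flanking primers that end on target-specific bases and enclose other diagnostic differences. Then sequence the product from every two-band plant. Assign target reads to the one-copy group, and treat consistent homeolog reads as probable two-copy plants. Should all reads match the target and the family still lack homozygotes, suspect an abnormal insertion and measure dosage with a different line.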